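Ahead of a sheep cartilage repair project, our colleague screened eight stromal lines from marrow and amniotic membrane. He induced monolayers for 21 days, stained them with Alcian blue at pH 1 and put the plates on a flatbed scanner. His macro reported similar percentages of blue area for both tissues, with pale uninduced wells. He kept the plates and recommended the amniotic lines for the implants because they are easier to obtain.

The scans cannot support that recommendation yet. A sheet of internally stained cells can cover as much area as deposited matrix, yet produce little cartilage in 3D. Pale controls do not exclude this, since induction can bring on the cellular staining.

He should code the plates and revisit them at 10× and 20×, matching brightfield to phase contrast. Each field should be recorded as unstained, intracellular, extracellular or mixed, with credit given only for blue extending between and beyond cells. Thick aggregates stay unresolved unless matrix is visible at their borders.

Lines qualify by repeatedly showing more matrix than their controls. He can provisionally order those by the share of matrix-positive fields after subtracting the control share, ignoring differences within replicate variation. Either tissue may qualify.

Evidence for this screen is slim and may not transfer to sheep. Before making implants, he should grow 28-day constructs, preferably including a rejected line, and assess safranin O, type II and type I collagen proteins, and mineralisation.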